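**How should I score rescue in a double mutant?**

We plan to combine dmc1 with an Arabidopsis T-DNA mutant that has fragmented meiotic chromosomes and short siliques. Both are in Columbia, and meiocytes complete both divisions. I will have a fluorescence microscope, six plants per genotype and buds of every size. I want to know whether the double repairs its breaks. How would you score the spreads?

**Best answer**

You have a choice of when to look, and looking before a structure is put to work tends to overrate it. Shape can survive defects that function cannot. A designed protein may be folded and heat-stable yet bind poorly, possibly because its helices are misaligned.

Your tempting shape will be ten neat univalents in meiosis I. These can carry unrepaired breaks, probably held together by sister cohesion, so counting them could give you a false rescue.

Let anaphase II to early telophase II decide, because damage shows when sisters separate. Keep metaphase II out of that tally. Record fragments and bridges in about 50 or more cells each from wild type, both singles and the double, treating plants as replicates. Call repair restored only if breaks form and fragmentation stays near dmc1 levels. Then count seeds per silique, which should approach the low dmc1 value.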